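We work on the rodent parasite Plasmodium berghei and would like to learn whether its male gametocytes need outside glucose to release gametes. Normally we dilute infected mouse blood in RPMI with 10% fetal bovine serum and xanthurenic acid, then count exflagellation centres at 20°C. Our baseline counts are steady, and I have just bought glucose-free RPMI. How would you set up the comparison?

Settle the serum concentration first. At 10%, serum can contribute hundreds of micromolar glucose. In P. falciparum that conceals the requirement, which is half-maximal near 100 µM, yet serum-free medium makes exflagellation inconsistent even with glucose. About 0.1% human serum avoids both problems there. It is only a starting point for your species and serum.

Prepare 10%, 2%, 0.5%, 0.1% and zero serum, each with and without 2 g/L glucose. Wash cells three times in the matching medium, serum included, keeping them at 37°C and moving quickly. Activate and count as you normally do. Use at least three independent infections, since one good serum-free day says nothing about reliability.

Estimate background as serum fraction × serum glucose + starting sample glucose × rⁿ, where r is the fraction of liquid left after each of n washes. Serum containing 5 mM contributes 5 µM at 0.1%.

Choose a low serum level whose glucose arm consistently matches your usual medium. Then titrate glucose at that level and, if counts depend on it, confirm that background lies well below the rise.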